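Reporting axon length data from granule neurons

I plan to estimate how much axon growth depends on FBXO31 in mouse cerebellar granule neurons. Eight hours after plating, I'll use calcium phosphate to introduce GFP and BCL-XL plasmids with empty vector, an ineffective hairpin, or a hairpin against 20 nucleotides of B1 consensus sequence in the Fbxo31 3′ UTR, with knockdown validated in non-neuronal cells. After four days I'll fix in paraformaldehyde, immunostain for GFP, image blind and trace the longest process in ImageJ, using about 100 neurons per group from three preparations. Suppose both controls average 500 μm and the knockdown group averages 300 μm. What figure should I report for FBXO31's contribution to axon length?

The arithmetic gives a 200 μm, or 40%, reduction, but assigning that to FBXO31 depends on what else the hairpin silences. B1 is a short interspersed repeat present in roughly half a million copies in the mouse genome, including copies in the 3′ UTRs of many expressed genes. Because your 20 nucleotides come from its consensus, many of those transcripts will carry perfect or nearly perfect target sites. Even allowing for divergence and antisense insertions, a rough expectation is tens to hundreds of additional targets.

That is ample to change the answer, since axon growth depends on many cytoskeletal, trafficking and metabolic genes. Their combined depletion could explain some or all of the shortening. Your controls would miss it, because neither the empty vector nor the ineffective hairpin silences those transcripts. Validation in non-neuronal cells shows that Fbxo31 is a target, but not that it is the only one. BCL-XL reduces the effect of cell death, but it could also keep broadly impaired neurons alive with short axons.

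You should therefore report no figure for FBXO31's contribution from this design. You could say that a B1-targeting hairpin shortened axons by 40%, but that is not even a secure upper bound, because off-target effects can act in either direction and knockdown is incomplete. Use at least two hairpins against unique Fbxo31 sequence, checked against the transcriptome and a repeat annotation, and confirm depletion in neurons. Then rescue with hairpin-resistant FBXO31 at near-normal levels. For your existing hairpin, the coding sequence without its 3′ UTR would be resistant. The shortening that is reproduced by the specific hairpins and reversed by rescue is the figure to report, as the effect of that degree of depletion.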